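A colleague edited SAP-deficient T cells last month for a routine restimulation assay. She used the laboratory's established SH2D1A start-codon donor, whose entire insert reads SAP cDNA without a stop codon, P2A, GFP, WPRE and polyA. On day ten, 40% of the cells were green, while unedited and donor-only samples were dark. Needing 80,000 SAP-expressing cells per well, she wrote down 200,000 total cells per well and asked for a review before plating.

Divide the cells required by the expressing fraction, as she did: 80,000 / 0.40 gives 200,000 cells per well. Her GFP reading is a reasonable value for that fraction.

Fluorescence can badly overstate correction when a reporter has its own promoter just downstream of a promoterless cDNA. Such a reporter shines whether or not the cDNA is expressed, and its promoter may suppress the native one even across a polyA signal. Cultures can then be extensively green with essentially no restored protein.

Her insert contains no promoter. GFP follows SAP in the same reading frame, so ribosomes reach it by first translating SAP from a transcript started at the native promoter. The dark donor-only sample also shows that unintegrated vector is not inflating the count. T cells express SH2D1A, so the reporter is suitable for this cell type.

No redesign or extra troubleshooting is needed. She should plate as planned, with her usual healthy and unedited controls, and expect bulk rescue of this cell-intrinsic response to be roughly proportional to the green fraction.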